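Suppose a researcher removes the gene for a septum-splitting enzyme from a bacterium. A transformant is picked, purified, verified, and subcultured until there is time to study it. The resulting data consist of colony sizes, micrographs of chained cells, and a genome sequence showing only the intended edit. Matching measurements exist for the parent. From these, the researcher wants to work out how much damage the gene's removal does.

Most people would subtract the parent's value from the mutant's and trust the difference because the genome is clean. Consider, however, how that difference arises.

Let D(n) be the defect relative to the parent after n passages, counting those during construction. The desired quantity is D(0). Every passage gives cells time to adjust to the missing enzyme, so write D(n) = D(0) − A(n), where A(n) is the recovery so far.

One measurement cannot determine both unknowns. Sequencing cannot set A(n) to zero, because substantial recovery can occur in about five passages without a detectable suppressor. Nor can A(n) be looked up, since the evidence is qualitative and limited to one species.

It follows that you must minimize n and then vary it. Freeze several independent new mutants at once, including the tiniest colonies. Carry them and the parent through five passages, or more to match your working culture. Assay early and late stocks together for plate growth and chain lengths, watching especially for loss of the longest chains.

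For each trait, D(early) − D(late) estimates recovery. If it is negligible, later cultures will serve. Otherwise report both, with D(early) as the best estimate, although even the first colony may have adapted somewhat.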